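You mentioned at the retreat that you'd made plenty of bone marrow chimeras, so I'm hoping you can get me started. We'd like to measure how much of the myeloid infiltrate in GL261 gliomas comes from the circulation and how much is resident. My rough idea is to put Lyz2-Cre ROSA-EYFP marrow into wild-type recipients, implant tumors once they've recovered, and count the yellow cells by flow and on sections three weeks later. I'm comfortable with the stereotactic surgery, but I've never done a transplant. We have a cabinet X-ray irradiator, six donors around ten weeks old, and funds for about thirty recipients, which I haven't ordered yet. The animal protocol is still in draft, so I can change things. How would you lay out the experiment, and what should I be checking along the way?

Shield the heads, because brain irradiation promotes marrow cell engraftment and inflates the circulating contribution.

1. Order sex-matched, eight-week-old CD45.1 B6 recipients: six for a pilot, sixteen for tumors and eight for sham surgery.
2. Give two doses of about 5 Gy four hours apart, confirming dosimetry locally. Include anesthesia, antibiotics, wet food and weight-loss endpoints in the protocol.
3. Inject five million marrow cells intravenously that day, reserving five donors for the main cohort.
4. At eight weeks, check blood chimerism, then implant.
5. Bleed and perfuse at harvest. Count donor cells by CD45.2 and normalize to chimerism in the matching blood population, since shielding spares host marrow. Lyz2 labeling can be lower in tumors than in blood, so counting by EYFP could misclassify recruited cells as resident.
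6. Stain CD45.1, CD45.2, CD11b, Ly6G, CD49d and P2RY12, using anti-GFP on fixed sections. Sham parenchyma should be nearly EYFP-free. Labeling may not drop in GL261, so measure each donor population's EYFP-positive fraction in pilot tumors before trusting section counts.

If shielding is impractical, tamoxifen-pulsed Cx3cr1-CreER reporters label residents without irradiation.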